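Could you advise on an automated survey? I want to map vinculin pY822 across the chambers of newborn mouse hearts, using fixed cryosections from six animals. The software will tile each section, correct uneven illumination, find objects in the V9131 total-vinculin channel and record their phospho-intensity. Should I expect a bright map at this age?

The step I would examine is where one reagent decides what gets measured. A reagent finds only those forms that expose its binding site, so the others vanish from the record. Geneticists meet this with gene traps: unexpected splicing removes a primer's site, and a transcript goes undetected while still making fluorescent protein. Your object finder depends on V9131 just as their search depends on that primer. The map is likely to be misleadingly dim, suggesting that phosphorylation has already subsided.

Actually, pY822 is still abundant at birth, but it sits largely in cytoplasmic puncta that V9131 doesn't label. A conformational change might explain this, and switching to V4505 won't help. Segment on alpha-actinin instead, and measure background-subtracted phospho-intensity over the entire cardiomyocyte area, with thresholds from negative controls. Use high-magnification single confocal planes to resolve the puncta. Before the full run, confirm that your signal disappears in non-phosphorylatable Y822F newborn heart, if you can obtain it.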